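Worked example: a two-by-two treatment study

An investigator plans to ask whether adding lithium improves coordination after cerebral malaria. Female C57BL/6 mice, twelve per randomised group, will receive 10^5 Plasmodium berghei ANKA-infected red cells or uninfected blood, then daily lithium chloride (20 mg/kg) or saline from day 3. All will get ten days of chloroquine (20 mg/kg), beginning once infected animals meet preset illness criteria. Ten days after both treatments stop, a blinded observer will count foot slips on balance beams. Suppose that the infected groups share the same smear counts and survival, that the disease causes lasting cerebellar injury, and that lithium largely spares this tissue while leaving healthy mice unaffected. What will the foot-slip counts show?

Lithium begins before chloroquine, so it could conceivably restrain the parasite or alter its clearance, making a milder infection resemble brain protection. That would require an appreciable difference in infection, yet smear counts and survival are the same. Smears miss sequestered parasites, but nothing here suggests a hidden difference, and equal survival also argues against selective loss of the worst affected mice.

The drugs could affect beam walking directly, since lithium can cause tremor and chloroquine can impair muscle function. However, the lithium dose is low, roughly 0.5 mmol/kg, leaves healthy mice unaffected, and will have cleared after ten days. Chloroquine persists longer, but all four groups receive the same modest course. Saline matches the injection handling, and uninfected blood matches exposure to donor cells.

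Infected mice given saline should therefore make the most foot slips, especially on narrow beams. Infected mice given lithium should make substantially fewer, approaching the similarly low counts of the two uninfected groups, perhaps with a small residual deficit. The result is an infection-by-treatment interaction, with lithium improving coordination only where there was cerebellar injury to prevent.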